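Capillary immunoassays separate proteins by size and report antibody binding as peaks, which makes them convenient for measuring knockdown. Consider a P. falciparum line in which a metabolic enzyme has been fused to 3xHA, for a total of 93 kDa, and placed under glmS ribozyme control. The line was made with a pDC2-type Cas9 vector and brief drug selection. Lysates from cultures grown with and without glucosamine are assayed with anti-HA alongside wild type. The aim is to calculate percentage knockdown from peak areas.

Simply integrating the peak at the expected size can understate the knockdown. Many such vectors encode 3xHA-Cas9, which may still be made after selection ends. On blots it appears at about 168 kDa, sometimes with a presumed fragment at about 95 kDa. If that fragment merges with an equally strong enzyme peak, even total depletion reads as 50%. Wild type contains no Cas9 and gives no warning.

Consult the vector map. Where Cas9 bears HA, include stage-matched parasites whose only HA protein is that same Cas9, with and without glucosamine. Choose a separation range covering full-length Cas9, and require that peak in the control before trusting it.

Overlay the traces. Integrate only a resolved peak that is missing from wild type and the Cas9 control and that responds to glucosamine. After normalising for loading, percentage knockdown is 100 × (1 − treated area/untreated area). Unresolved peaks call for an enzyme-specific antibody, a different tag or a clone shown to lack Cas9.

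Evidence about the fragment is limited, and apparent sizes can shift in capillaries, so locate it using the control trace.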